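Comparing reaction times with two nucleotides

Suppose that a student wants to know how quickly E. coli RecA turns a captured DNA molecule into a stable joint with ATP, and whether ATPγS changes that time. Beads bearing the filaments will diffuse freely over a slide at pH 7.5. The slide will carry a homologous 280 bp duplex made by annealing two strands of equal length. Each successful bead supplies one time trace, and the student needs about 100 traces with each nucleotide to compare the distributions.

First shorten the outgoing strand to 200 nucleotides, leaving 40 unpaired anchor nucleotides at each end, all complementary to the invading strand. A distribution of times requires many successful events, and practical experience suggests that blunt targets supply almost none at pH 7.5. Even at pH 6.5 they give only about a third as many stable tethers. With tails, roughly 10–20% of encounters become stable, and either nucleotide supports capture. Budget 500 to 1,000 encounters per nucleotide for 100 stable tethers, and report the times as those of a tailed target.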